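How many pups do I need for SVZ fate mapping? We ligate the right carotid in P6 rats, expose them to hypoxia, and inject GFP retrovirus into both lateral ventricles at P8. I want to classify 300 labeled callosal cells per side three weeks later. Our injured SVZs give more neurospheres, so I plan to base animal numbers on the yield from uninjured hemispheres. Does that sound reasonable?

That will probably leave you short on the injured side. Conventional retrovirus labels accessible cells that are dividing around the time of injection. Most are progenitors, which hypoxia-ischemia kills acutely. The resistant stem cells expand and boost your neurosphere yield, but they are too rare to replace the lost targets.

Harvest a pilot 48 hours after injection and calculate R = injured labeled count / contralateral labeled count. Budget about 1/R times as much injured tissue. If R were 0.5, reaching 300 cells would take twice the tissue you planned. The evidence for this deficit is limited to one model and injection time, so let your pilot set the number. Include hypoxia-only shams to check the contralateral baseline.

Measure R again in the callosum at three weeks, since poor survival or expansion could lower it further. Report every fate as both a count and a fraction. Its ratio of absolute counts is R × (injured fraction / contralateral fraction), so at R = 0.5, a doubled astrocyte share would mean no extra labeled astrocytes.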